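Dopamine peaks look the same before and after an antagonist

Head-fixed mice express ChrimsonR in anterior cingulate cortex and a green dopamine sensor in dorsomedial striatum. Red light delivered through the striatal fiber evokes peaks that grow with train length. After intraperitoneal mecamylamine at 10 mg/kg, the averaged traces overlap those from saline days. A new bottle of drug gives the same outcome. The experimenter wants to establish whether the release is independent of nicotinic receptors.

**Remedy.** Infuse the mecamylamine at the recording site through an optofluid cannula, an optical fiber combined with a fluid channel. This requires a new cohort or added infusion access in existing mice.

**Reason.** Systemic dosing can miss the nicotinic component of this response, even at a dose that strongly suppresses visually evoked dopamine. A sensory positive control therefore cannot settle the matter. Peripheral effects limit further dose increases, and dimming the light is not a proven fix.

**Procedure.**

1. Dissolve mecamylamine in sterile saline at 2 µg/µL on the day of use. Filter it and mount it on a pump in a 10 µL gas-tight syringe.
2. Stimulate every 30 seconds for a baseline of about 7.5 minutes. Start with 625 nm light at 5.5 mW, using one, three or ten 10 ms pulses, with trains at 20 Hz.
3. Deliver 0.6 µL (1.2 µg) at 0.06 µL/min and repeat the recording.
4. Run each mouse with saline in the same way on another day, counterbalancing the order.
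5. Find the peak in the two seconds after stimulation. For z-scores, pool both recordings to obtain one mean and standard deviation.
6. Divide the post-infusion peak by the baseline peak and multiply by 100. Compare treatments within mice for each pulse count.

**Interpretation.** Expect the drug to remove a little over half of the response at every train length. Saline sessions reveal how much is lost to fluid delivery and rundown. What persists may reflect unblocked receptors, muscarinic signaling or cortical branches to the midbrain.

**Cautions.** At about 10 mM, the infusate may also block NMDA receptors, so check that evoked acetylcholine or cholinergic interneuron calcium signals persist. The settings rest on limited evidence, and the outcome should not be extended to other regions or to spontaneous or reward-driven dopamine.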